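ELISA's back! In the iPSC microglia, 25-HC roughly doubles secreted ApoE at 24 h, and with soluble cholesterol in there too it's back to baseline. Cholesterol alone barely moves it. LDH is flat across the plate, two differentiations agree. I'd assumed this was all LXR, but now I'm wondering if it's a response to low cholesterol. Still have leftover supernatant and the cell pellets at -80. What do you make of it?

Your cholesterol idea is plausible, and it could work alongside LXR. 25-HC lowers accessible membrane cholesterol by stimulating esterification and suppressing synthesis, and flat LDH across two differentiations argues for real secretion. The main catch is that soluble cholesterol may cancel 25-HC's action, so rescue needn't mean cholesterol was low. It usually comes in methyl-β-cyclodextrin, which can also bind 25-HC and might simply keep it out of the cells.

I'd start with qPCR on pellets from all four conditions, lysing straight from frozen and recovering protein too if you can.

- Check the SREBP-2 targets LDLR, HMGCS1, FDFT1 and DHCR7. Soluble cholesterol can undo their repression by 25-HC, though that's uncertain in microglia. If they stay low with the combination, cholesterol probably bypasses the block. If they recover, you can't distinguish cholesterol supply, resumed synthesis and neutralised 25-HC.
- If ABCA1 and ABCG1 stay induced with the combination, 25-HC is getting in and LXR activation alone isn't enough, which supports your idea.
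- If they return to baseline, suspect reduced 25-HC delivery or LXR activation.
- If APOE mRNA doesn't track the ELISA, blot the lysates. More cellular ApoE with the combination would suggest retention or reuptake.

Also spike your soluble cholesterol into leftover 25-HC supernatant and repeat the ELISA, to exclude masking of ApoE.

Next time, keep the doses the same and try cholesterol without cyclodextrin, for example in liposomes (LDL can bring its own ApoE). Include 1 µM GW3965 with and without cholesterol, and 25-HC with the LXR antagonist GSK2033 or an ACAT inhibitor. Reversal by both liposomal cholesterol and ACAT inhibition, with SREBP-2 targets still low and the GW3965 response intact, would make a good case.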